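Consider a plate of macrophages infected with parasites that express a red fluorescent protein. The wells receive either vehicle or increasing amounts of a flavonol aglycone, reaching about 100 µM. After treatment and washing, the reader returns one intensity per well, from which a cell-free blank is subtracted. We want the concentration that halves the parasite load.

A hasty fit to these intensities can overestimate the IC50 or miss it altogether. To see why, write the blanked signal at concentration c as

S(c) = kN(c) + B(c),

where N is parasite number, k is brightness per parasite, and B is compound-dependent background. B probably comes from cell-associated flavonol, which would explain its persistence through washing and blanking. Since B(0) = 0,

apparent inhibition = true inhibition − 100 × B(c)/S(0).

Thus, if B reaches half the vehicle signal, even complete clearance looks like 50% inhibition. B can become substantial at tens of micromolar.

One intensity cannot determine two unknowns. Treated, uninfected cells show where B is negligible, and fluorescence is usable there unless infected signal rises with dose. Elsewhere, subtracting them assumes infected cells carry equal background, which needs checking against counts.

We therefore need a measurement without B. Fix and Giemsa-stain parallel cultures, then inspect 200–500 macrophages each. Define I as percentage infected × mean amastigotes per infected macrophage, which equals parasites per hundred cells. Nonlinear regression of 100 × [1 − I(c)/I(0)] against concentration gives the IC50.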